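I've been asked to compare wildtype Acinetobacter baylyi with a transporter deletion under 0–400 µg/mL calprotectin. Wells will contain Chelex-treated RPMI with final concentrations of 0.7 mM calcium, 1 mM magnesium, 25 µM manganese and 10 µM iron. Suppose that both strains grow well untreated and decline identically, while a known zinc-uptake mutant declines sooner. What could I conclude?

Inactive protein is the obvious worry, but the known mutant's sensitivity would dispose of that.

I'm also relying on a depleted medium, where a second deficiency can flatten differences by holding everyone back. With calprotectin, that deficiency is manganese, whose loss can drag wildtype down to a zinc mutant's level. Labs differ on this, but it requires manganese to run short, which I can check on paper.

Dividing 400 µg/mL by 24 gives about 17 µM binding capacity, against 25 µM supplied. With excess manganese and no added zinc, this is already the right design. I'll run it as written, normalize to untreated growth, and read matching curves as no detectable need for this gene under these zinc-limited conditions.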